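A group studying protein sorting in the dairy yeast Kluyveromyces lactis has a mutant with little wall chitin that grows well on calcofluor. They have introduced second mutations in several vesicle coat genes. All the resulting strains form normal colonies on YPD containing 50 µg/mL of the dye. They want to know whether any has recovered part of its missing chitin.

Growth inhibition reflects both chitin content and a cell's other weaknesses. A small chitin gain can fall below the threshold on YPD, while doubling the dose can inhibit coat mutants that gained nothing. It follows that the medium should change first. Spot dilutions on synthetic complete agar, which reportedly raises chitin production, with 50 µg/mL calcofluor and 70 mM potassium phosphate, pH 7.0, to prevent precipitation. Compare against the parent and dye-free plates. This reasoning rests on limited Saccharomyces evidence, so calibrate with strains of known chitin content and confirm candidates chemically.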